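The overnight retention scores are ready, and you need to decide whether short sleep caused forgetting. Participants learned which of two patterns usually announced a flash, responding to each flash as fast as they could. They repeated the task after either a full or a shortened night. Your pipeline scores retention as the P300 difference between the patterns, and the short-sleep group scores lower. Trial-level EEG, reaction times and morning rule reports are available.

**Possible cause:** Tired people may remember the rule but use it less often. The P300 enhancement can follow trial-by-trial preparation, so intact memory can produce a low score.

**Test:** Keep correct detections, separated by group, phase and ability to report the rule. Measure parieto-occipital amplitude 300–600 ms after the pattern, before the flash. Then run both comparisons within participants.

1. Match each low-probability trial to an unused high-probability trial of similar reaction time, preferring the nearest in time. Average high minus low at tolerances of 5, 10 and 15 ms.
2. Pair high-probability trials from the fastest and slowest thirds, and average fast minus slow.

Set both against the original score, with intervals grouped by participant.

**Action:** If the first difference vanishes and the second resembles the original, relabel the score as cue use. Judge forgetting from rule reports or forced choices. A difference surviving all tolerances supports cue sensitivity beyond speed.

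**Cautions:** Confirm that matched times balance and that cue-ignorers do not dominate. Few pairs can conceal a small effect. Not every laboratory finds this pattern, so confirm it in your recordings.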